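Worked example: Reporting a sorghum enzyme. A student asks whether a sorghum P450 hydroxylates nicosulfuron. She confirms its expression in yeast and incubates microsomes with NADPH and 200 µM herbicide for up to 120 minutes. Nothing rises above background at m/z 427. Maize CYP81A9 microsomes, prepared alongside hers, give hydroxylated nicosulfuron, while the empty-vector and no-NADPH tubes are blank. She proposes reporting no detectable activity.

The CYP81A9 tube produced hydroxylated nicosulfuron, which shows that this format detects the very reaction being sought. Her reading is sound.

Doubt would arise if she had used only intact yeast, which can conceal nicosulfuron turnover, or if her control had oxidized a different herbicide. An unvalidated microsomal blank with pinoxaden or clodinafop, for instance, requires 24-hour culture feeding against a negative control, however good the expression.

Neither circumstance applies. She should report no detectable nicosulfuron hydroxylation under the stated conditions, with no additional feeding experiment.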